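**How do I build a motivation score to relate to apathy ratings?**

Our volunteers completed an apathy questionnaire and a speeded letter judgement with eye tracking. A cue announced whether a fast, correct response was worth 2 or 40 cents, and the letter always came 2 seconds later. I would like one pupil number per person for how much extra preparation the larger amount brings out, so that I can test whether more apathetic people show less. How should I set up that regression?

**Accepted answer**

Build the score from how fast the pupil is widening as the letter arrives. That choice matters more than the form of the regression.

The tempting score is average size late in the delay, minus a pre-cue baseline. However, people seem to prepare at the last moment, and the pupil trails behind, so little size difference has built up by then. An old baseline probably brings in noise from drift and the cue response as well. You could find no link with apathy simply because your score held little information about preparation.

1. Confirm that payment really depended on performance. Expect a much weaker effect from guaranteed money.
2. Clean out blinks and align the traces to letter onset.
3. Average over all conditions and find where the final climb starts, probably near −700 ms. Fix that start before looking at rewards or questionnaires.
4. End at +300 ms. Cognitive responses to the letter need about 400 ms to appear, so these samples still mostly show preparation. Use +200 ms if the letter could cause a light reflex.
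5. For each person's average trace at each reward, calculate slope = Σ(t − mean t)(p − mean p) / Σ(t − mean t)², where p is pupil size and t is in seconds. No baseline subtraction is needed.
6. Subtract the 2-cent slope from the 40-cent slope, and regress this score on apathy.

Before interpreting it, check that the climbs are roughly linear and that nudging the window preserves the effect's direction. Steeper slopes should ideally go with faster responses, and size differences should fade before feedback. Even then, reward-related arousal may contribute.

The window rests on limited evidence, and you cannot assume that individual scores are reliable, so see whether odd and even trials give similar scores. Report mean size as a secondary outcome.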